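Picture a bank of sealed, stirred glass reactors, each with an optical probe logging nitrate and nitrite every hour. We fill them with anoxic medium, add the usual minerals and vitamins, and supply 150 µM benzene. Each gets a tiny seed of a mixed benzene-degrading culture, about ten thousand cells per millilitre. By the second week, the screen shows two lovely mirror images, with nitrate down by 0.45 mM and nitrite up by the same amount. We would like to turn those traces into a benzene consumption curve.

Most people would divide the nitrite trace by fifteen, since benzene gives thirty electrons and making nitrite takes two. That says 30 µM is gone, or 45 if you divide by ten to allow for biomass. Yet the likeliest answer is close to zero.

Why? You seeded a whole community, very thinly, and its other members can get going long before the degraders. Their food appears to include the vitamins, though we only infer that from timing. Your probe records their respiration perfectly well. When benzene finally starts to go, expect nitrite to rise more slowly. So that steady early climb suggests you are still waiting.

Could you subtract the early rise and convert the remainder? No, because so little nitrite may accumulate per benzene that you come out severalfold too low.

Here is what you do. First, label the trace as nitrate-reducing activity, however trivial the additives look on paper.

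Second, and above all, measure benzene by gas chromatography. Use many replicate vessels, and include some without cells, some without benzene and some without vitamins.

Third, match each sample to its probe readings. Plot nitrite against nitrate consumed, then benzene against nitrite. Find where the first plot bends below one-for-one, and see whether benzene begins falling at that point. You must locate this bend for your own culture.

Fourth, compare vessels by how much benzene they have lost, because one may finish before its twin starts.

Fifth, follow candidate degraders, such as Peptococcaceae. Correct their 16S fractions for gene copy number and multiply by total cell counts. A crowded reactor alone proves nothing about benzene.

Finally, balance the electrons. Assuming denitrification, count two for each nitrite accumulated and five for each remaining nitrate consumed. Subtract the benzene-free total, and compare with thirty per benzene lost, less a share for biomass. If the benzene-free reactors draw the same nitrite curve, you have been watching other donors at work.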